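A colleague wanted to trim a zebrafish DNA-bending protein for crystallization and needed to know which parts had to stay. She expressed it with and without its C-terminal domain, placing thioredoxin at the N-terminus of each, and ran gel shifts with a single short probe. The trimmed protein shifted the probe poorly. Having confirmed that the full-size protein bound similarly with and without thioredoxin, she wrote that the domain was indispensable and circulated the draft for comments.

Keeping the fusion partner constant and validating it on the full-size protein is customary, but it leaves the vulnerable construct untested. Thioredoxin could be masking an additional DNA contact. With the C-terminal domain present, that might cost almost nothing. Without it, the same obstruction could remove most of the remaining binding. Her control would pass either way.

She should release the trimmed protein from thioredoxin too, clear away partner, protease and residual fusion, and compare the two free proteins. Failing that, she should move thioredoxin to the opposite end of both. Each pair needs titrating against roughly 1 nM probes of 20, 40 and 60 bp, matched for GC content and buffer. Recovery on the shortest probe alone would not justify discarding the domain, which might matter on longer DNA.

For every probe, she should calculate KD(trimmed)/KD(full-size) and see whether cleavage changes it beyond replicate error. If so, the free proteins decide the matter. "Indispensable" needs loss of binding across all arrangements. For now, her draft can say only that this fusion binds this probe poorly, possibly because of thioredoxin.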